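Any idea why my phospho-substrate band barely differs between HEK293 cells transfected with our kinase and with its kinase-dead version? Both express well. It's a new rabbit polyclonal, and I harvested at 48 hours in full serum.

My first suspect is the antibody, since new phospho-polyclonals often recognise the unphosphorylated protein too. Treat lysate made without phosphatase inhibitors with lambda phosphatase for 30 minutes at 30°C, alongside a mock reaction. If the band survives, deplete the antibody against the unphosphorylated peptide, or add that peptide to the primary incubation. A substrate knockdown or alanine site mutant will check that you're looking at the right band.

If it is phospho-specific, endogenous kinases may already be filling the site in full serum. Harvest at about 24 hours, after 4 to 16 hours of starvation, and include empty vector. A strong band in that lane points to background phosphorylation. If both constructs raise it above empty vector, suspect residual activity in your mutant and try changing the catalytic aspartate.

The other possibility is that your wild-type kinase is expressed but inactive, because it needs a stimulus or partner, or dislikes its tag. An IP kinase assay comparing both versions is the most direct check.

For the next run, co-transfect tagged substrate and pull it down, so untransfected cells don't dilute the difference. Lyse cold with phosphatase inhibitors, block in 5% BSA in TBST, and normalise to total substrate on an unsaturated exposure. If the antibody remains unconvincing, a Phos-tag gel blotted for the tag lets you bypass it.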